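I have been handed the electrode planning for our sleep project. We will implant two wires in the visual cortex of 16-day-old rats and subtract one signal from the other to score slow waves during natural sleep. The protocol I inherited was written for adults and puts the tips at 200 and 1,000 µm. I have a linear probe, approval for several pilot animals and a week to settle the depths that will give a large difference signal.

The polarity at each depth depends on which synapses drive the wave, so similar anatomy does not guarantee me similar signals. In rat hindlimb cortex under urethane, layer thickness is about adult by days 14–16, yet middle-layer currents are still weak. Delta reverses gradually around 750–900 µm (layers IV–V), with its largest negativity in VI. In adults it reverses near 400 µm and peaks in V. My 1,000 µm tip could therefore be almost flat, and scaling it down could put it right in the minimum.

That evidence is limited and covers neither visual cortex nor natural sleep, so I need my own map. I will record across the whole cortex in sleeping pilots of the same age, against a neck wire. After aligning to the pia, I will plot mean squared voltage at 0.5–3 Hz, locate the trough and verify opposite signs on its two sides. Both tips must sit well clear of the median trough and its spread. I will examine 200 and 1,500 µm first, but let the profiles decide.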